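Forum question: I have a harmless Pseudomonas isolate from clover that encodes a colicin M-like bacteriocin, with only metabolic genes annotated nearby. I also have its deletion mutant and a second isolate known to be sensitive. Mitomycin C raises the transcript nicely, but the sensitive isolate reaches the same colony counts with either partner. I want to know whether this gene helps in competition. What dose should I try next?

Best answer: Try drying the established co-culture and letting it regrow before you change the dose. Without a lysis gene, induced protein may simply stay inside the cells. The related syringacin M escapes on drying, probably from dying producers. That evidence covers one strain pair, so your isolate needs its own test.

Mix the sensitive isolate 1:1 with each partner, using washed cells at OD600 0.01. Spot 5 µL on filter discs on King's B overlaid with 0.5% agar containing 1 mM CaCl₂, and grow for 16 hours at 28°C. Dry the discs off the agar for 4 hours at room temperature, in a sealed box holding saturated MgCl₂. Move them unrinsed to fresh overlay plates, and count selectively 48 hours after spotting. Keep undried controls for both mixtures.

Calculate log10(sensitive CFU with mutant / sensitive CFU with producer), which separates bacteriocin killing from death by drying. Look for a value near zero on undried discs and a positive one after drying and regrowth.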